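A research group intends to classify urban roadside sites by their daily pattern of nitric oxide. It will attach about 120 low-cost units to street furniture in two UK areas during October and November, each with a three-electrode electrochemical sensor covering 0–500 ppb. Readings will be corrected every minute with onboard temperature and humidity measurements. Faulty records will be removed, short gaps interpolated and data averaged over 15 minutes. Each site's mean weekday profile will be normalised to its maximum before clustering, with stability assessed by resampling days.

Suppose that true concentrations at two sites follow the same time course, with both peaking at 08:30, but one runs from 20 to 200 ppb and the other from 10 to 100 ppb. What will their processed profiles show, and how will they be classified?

Let's start with what we measure: a current from nitric oxide oxidation, plus a background current that varies with temperature and humidity. Dividing by the maximum cancels differences in sensor gain, but it leaves additive errors. With no nitric oxide present, we could even stretch residual background into an apparent daily pattern.

How large would that residual need to be here? If we leave an illustrative 10 ppb offset at the cleaner site, its trough becomes 20/110, or 0.18, instead of 0.10, while its peak stays at 08:30. To reshape the profile, we would need time-varying errors of several tens of ppb. That is unlikely after correction in cool UK autumn weather, especially once we average many weekdays. Cross-response to other roadside gases should also be small beside peaks of 100 to 200 ppb.

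So we divide one profile by 200 and the other by 100, and both run from 0.1 to 1, peaking at 08:30. We should see nearly identical curves assigned to the same cluster, with a split plausible only if they sit on a cluster boundary. That suits the aim of classifying daily patterns. The twofold concentration difference disappears by design, so we would use the unnormalised values to compare exposure.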